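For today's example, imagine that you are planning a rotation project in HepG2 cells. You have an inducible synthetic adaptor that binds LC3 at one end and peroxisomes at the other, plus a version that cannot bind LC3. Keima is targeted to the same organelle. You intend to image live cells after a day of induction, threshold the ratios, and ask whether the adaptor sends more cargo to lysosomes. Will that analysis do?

Yes, it will. Let us recall when you would need more. If you tether lipid droplets to LC3 in these cells, the acidity signal in lipid-containing lysosomes drops, LAMP1 rises at the cell surface, and triglyceride leaves by lysosomal exocytosis. Chances are that a pH reporter then misses part of the delivery. For that experiment, you would check how many LAMP1-enclosed droplets the reporter finds, and you would measure export.

Now look at your cargo. You are tethering peroxisomes, so you are not forcing stored fat into lysosomes. Induced pexophagy does not raise surface LAMP1, and neither does induced mitophagy. You need no allowance for induced lysosomal exocytosis.

So here is what you do. First, plate cells with the working adaptor and cells with the nonbinding version, and induce them together for the day you planned. The nonbinding version tells you what happens when the protein merely sits on the organelle.

Second, keep the cells alive for imaging, because fixation destroys the pH gradient that Keima reads. Collect both excitation channels, using the same settings for every dish and avoiding saturated pixels.

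Third, subtract the background, outline the Keima structures, and divide the signal from the acidic form by that from the neutral form. Your ratio now goes up with acidity.

Fourth, use neutralized cells to see the range of ratios that you get without acid. Set a cutoff at the top of that range and hold it fixed.

Fifth, calculate the fraction of Keima area above the cutoff in each cell. Average within each independent experiment, and compare the two constructs across those experiments.

Run the analysis as planned and report the acidified fraction. If it is reproducibly higher with the working adaptor, conclude that the adaptor sends more peroxisomes to lysosomes.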